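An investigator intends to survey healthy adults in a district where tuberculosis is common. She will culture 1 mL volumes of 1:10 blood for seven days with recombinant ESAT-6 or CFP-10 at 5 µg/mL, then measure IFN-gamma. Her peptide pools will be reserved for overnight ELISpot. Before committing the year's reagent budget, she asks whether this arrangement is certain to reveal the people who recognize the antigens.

It is the right arrangement, but success is not guaranteed. After a week in diluted blood, the proteins typically produce hundreds or thousands of pg/mL of IFN-gamma, whereas peptide pools leave most exposed adults near zero. The same pools perform about as well as protein in overnight ELispot on isolated cells.

Two things limit her confidence. Laboratories report differing results, so the advantage needs confirming with her own reagents. A larger signal also need not be wholly antigen-specific, since endotoxin in recombinant preparations may contribute.

A small preliminary run addresses both concerns. She should culture blood from a few known responders and unexposed donors with the proteins, the pools, and an irrelevant protein of the same manufacture and similar endotoxin content. Known responders should react to the TB proteins. Reactions to the irrelevant protein, or in unexposed donors, suggest contamination or cross-reactivity and must be resolved. Once those controls are clean, she should set her threshold from unexposed donors and proceed with protein at 5 µg/mL.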